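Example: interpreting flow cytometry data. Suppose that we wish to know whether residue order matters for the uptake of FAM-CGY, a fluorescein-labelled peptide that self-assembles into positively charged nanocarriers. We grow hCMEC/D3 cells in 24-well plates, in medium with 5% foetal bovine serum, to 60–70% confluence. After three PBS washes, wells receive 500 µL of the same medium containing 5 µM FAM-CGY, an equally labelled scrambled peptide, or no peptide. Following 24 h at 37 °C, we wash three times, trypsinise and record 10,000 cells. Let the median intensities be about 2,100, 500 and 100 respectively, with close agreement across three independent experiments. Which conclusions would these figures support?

The figures support the conclusion that residue order matters for uptake. Subtracting autofluorescence leaves 2,000 units for FAM-CGY and 400 for the scrambled peptide, a reproducible fivefold difference. Washing and trypsinisation remove much of the surface-bound material, so the signal should mainly reflect internalised peptide.

Might serum proteins create the difference by coating carriers or competing for binding sites? Both peptides have the same composition and meet the same 5% serum, so any difference in their interactions with it would itself arise from residue order. The conclusion therefore holds: whether it acts through assembly or recognition by cells, the original sequence gives about five times the uptake signal in this medium.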